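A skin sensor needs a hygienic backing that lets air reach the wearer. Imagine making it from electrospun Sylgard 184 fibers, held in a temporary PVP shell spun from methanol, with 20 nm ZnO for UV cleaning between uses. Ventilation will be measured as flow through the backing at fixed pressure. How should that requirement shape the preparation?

Cure and wash particle-free fibers first, then attach the ZnO in isopropanol under UV. The flow reading comes from passages through the finished backing, so the preparation must keep those open. Loading the shell yields normal-looking fibers, yet almost no flow after curing, irradiation and washing, with much of the ZnO gone. What stops the air? My best guess is that the passages tighten or close. Particles attached afterward are better retained and leave flow largely intact in most mats, so keep ZnO out of this backing's spinning solution.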